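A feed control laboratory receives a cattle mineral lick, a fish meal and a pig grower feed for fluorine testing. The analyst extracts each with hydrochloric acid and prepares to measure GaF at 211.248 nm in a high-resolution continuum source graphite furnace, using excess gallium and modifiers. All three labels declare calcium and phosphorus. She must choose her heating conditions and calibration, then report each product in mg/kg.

She should vaporize at about 1300 °C, just hot enough to make GaF efficiently.

Question 1: Why would 1600 °C not recover more from the mineral lick?

Answer: GaF formation is already efficient, so the additional heat mainly benefits interferents. Calcium probably atomizes and competes as CaF, whose bond is almost as strong. Expect recovery to drop by something like 20%. Meanwhile, phosphate's overlapping spectrum intensifies and pushes readings upward. Standards in water reveal neither effect.

Question 2: How does she confirm the setting?

Answer: She pyrolyzes near 500 °C, varies vaporization across 1000–1600 °C for standards and extracts, and picks a point slightly beyond the highest response. Support for the quoted loss is limited, so she also measures known fluoride with and without her products' calcium and phosphate levels.

Question 3: Does that remove every bias?

Answer: No, phosphate can still inflate results and hydrochloric acid can suppress them. She dilutes toward 0.1 mg/L fluoride and uses standard addition to correct sensitivity. Any remaining phosphate structure calls for more dilution, as far as her blank permits.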